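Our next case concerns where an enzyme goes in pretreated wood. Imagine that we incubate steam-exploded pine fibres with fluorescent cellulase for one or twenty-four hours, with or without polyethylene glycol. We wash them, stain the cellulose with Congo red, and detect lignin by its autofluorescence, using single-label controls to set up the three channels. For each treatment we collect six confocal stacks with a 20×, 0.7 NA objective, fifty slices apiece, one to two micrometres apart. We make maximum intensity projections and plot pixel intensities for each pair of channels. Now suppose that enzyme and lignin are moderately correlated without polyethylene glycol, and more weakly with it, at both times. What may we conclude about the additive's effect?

We may conclude that polyethylene glycol weakens the enzyme's spatial association with lignin-rich regions, provided that the difference is clear against the variation among stacks. This supports the view that the additive coats lignin and reduces unproductive adsorption of cellulase.

We might hesitate over the projections. Each collapses roughly fifty to a hundred micrometres of depth, so enzyme on one wall can share a pixel with lignin on another. That can inflate or blur a correlation, and we should not read its absolute value as an amount bound. But we have projected every treatment in the same way. For overlap alone to produce our result, the fibres would have to be arranged or shaped systematically differently when polyethylene glycol is present. Extra digestion might conceivably do that after a day, but we see the same effect after one hour, when the walls should be largely intact. Projection is therefore an unlikely source of the difference.

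Our single-label controls give us grounds to treat the channels as distinct, and the direction of the change makes chemical sense. Polyethylene glycol associates with lignin through hydrophobic contacts and hydrogen bonds, occupying surfaces that would otherwise hold protein through the washes. Since the weaker correlation appears at both times, we can describe an effect that begins early and persists for at least a day: with the additive, the bound enzyme follows the lignin less closely.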